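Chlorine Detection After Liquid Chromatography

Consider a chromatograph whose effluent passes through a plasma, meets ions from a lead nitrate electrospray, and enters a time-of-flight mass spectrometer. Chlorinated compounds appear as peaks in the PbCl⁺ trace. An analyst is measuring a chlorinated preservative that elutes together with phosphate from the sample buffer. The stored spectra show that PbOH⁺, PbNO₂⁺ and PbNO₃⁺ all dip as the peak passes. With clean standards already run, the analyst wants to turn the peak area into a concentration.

The peak and the dip both arise from acids made in the plasma. Chlorine becomes HCl, which reacts with the lead reagent ions to give PbCl⁺. Phosphorus becomes phosphoric acid, which converts the same ions into PbH₂PO₄⁺.

Dividing the peak area by the fraction of reagent ions remaining assumes that this product is inert. However, it probably still ionizes HCl, because lead favors chloride. The dip therefore overstates the chlorine loss about threefold. When reagent ions fall by 30%, expect to lose only about a tenth of the signal, so normalizing would leave the result about 30% high.

Proceed as follows.

1. Check the metal against aqueous formation constants, which are a useful guide to gas-phase selectivity. It should be multiply charged, with a first chloride log K above 1 and above that for nitrate. Check nitrite too, and avoid strongly hydrolyzing metals.

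2. Compare candidates by sensitivity and by reactivity, which is sensitivity divided by total reagent ion intensity, including hydrates. Lead is a good starting choice.

3. Run a fixed chlorine concentration with increasing amounts of coeluting phosphate. Record S, the response relative to the clean standard, and f, the fraction of original reagent ions remaining. Scan widely for new lead ions.

4. Fit S ≈ f + α(1 − f), where α is the converted ions' apparent relative reactivity. Expect roughly 0.7, but refit for each instrument and matrix, because the formula is an unvalidated aid to interpolation.

5. Divide the blank-corrected area by the measured S for the matching matrix level, and apply the clean calibration. Verify by spike recovery, and watch the blanks for chloride from the lead electrolyte.

The reaction of PbH₂PO₄⁺ with HCl is inferred. Complex samples and phosphorus above about 500 µmol/L are untested, so let your own recoveries decide whether the correction holds.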